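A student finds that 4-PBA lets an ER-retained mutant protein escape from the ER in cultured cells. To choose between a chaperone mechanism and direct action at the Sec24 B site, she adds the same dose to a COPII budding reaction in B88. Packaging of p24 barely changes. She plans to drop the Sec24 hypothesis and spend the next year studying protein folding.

1. Does her result exclude Sec24?

No. B88 contains about 160 mM acetate, which binds the arginines that recognize cargo and drug carboxylates. It could obscure a ligand of millimolar affinity.

2. What should she do before deciding?

She should repeat the assay in 20 mM HEPES pH 7.2, 110 mM KCl and 2 mM MgCl2, using chloride for the final membrane wash, protein stocks and sodium control too.

3. Is acetate certainly responsible?

No, its effect size is unknown. She should test each anion, with and without drug, at equal ionic strength.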